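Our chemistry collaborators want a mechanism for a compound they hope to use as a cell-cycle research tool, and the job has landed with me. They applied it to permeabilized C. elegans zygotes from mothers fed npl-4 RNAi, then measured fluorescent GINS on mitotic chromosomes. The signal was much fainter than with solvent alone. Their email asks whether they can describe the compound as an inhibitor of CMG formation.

I can't say yet, since blocking helicase activation could also leave mitotic chromosomes faint. I'll dose embryos before meiosis II ends, skip npl-4 RNAi, and immediately film GINS and histone in the female pronucleus alongside solvent controls. Either block should keep chromosomes condensed longer. If they lack GINS despite normal licensing and nuclear GINS, I'll infer blocked formation. If they hold GINS, and CDC-45 too, I'll suspect blocked activation. This logic comes from genetic depletions, so I must check that the compound acts early enough by looking for that delay.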